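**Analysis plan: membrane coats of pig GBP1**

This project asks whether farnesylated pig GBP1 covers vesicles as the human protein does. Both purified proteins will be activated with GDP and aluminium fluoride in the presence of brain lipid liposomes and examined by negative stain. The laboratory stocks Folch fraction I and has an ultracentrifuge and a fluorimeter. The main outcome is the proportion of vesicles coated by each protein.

**Lipids.** Human GBP1 on brain polar lipid extract will be the positive control. Folch alone is unsuitable because the human protein mainly forms free discs and stacks beside it, even with added PS or PI(4,5)P2. Results elsewhere are mixed, and the pig protein may have different preferences. We will therefore test both proteins with polar extract, Folch, Folch plus 25% cholesterol, and no lipid.

**Reactions.** We will start with 10 µM protein and 0.5 mg/ml of 100 nm vesicles in magnesium buffer. Activation will use 200 µM GDP, 300 µM AlCl3 and 10 mM NaF for 15 minutes at room temperature.

**Binding.** Sedimentation will not count as evidence, because unbound polymers also pellet. We will measure FRET from C-terminal Alexa Fluor 488 to 0.5% rhodamine-PE, exciting at 495 nm. After correcting for direct acceptor excitation, we will compare I590/(I590 + I520) before and after activation.

**Scoring.** A vesicle will count as coated when a fringe follows its outline and that condition shows increased FRET. Discs and striped stacks between vesicles will be tallied separately.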